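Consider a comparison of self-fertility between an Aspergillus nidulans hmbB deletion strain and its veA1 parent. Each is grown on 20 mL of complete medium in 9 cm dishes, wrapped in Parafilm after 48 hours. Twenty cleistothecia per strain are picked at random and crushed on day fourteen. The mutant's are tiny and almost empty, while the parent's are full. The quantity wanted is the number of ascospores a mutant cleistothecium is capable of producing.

Each count reflects aeration, position and age, so estimating capacity requires getting all three right. This mutant fruits poorly on both sealed and ordinary unsealed plates, apparently needing oxygen restriction between the two. Therefore pour 40–45 mL per dish and never seal it. Full-sized bodies arise at the perimeter, so score those separately and record their frequency. They fill slowly while viability declines, so harvest at four weeks, or six for yield alone. Expect counts up to several hundredfold higher. Because oxygen's role is inferred, check against both other setups.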